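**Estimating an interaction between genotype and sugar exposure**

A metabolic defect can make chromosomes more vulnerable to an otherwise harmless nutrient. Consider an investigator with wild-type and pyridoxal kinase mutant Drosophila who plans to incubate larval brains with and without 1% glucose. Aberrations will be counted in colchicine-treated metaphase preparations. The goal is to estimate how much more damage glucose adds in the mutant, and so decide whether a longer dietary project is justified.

This estimate needs adequate metaphase samples from all four groups, yet uniform colchicine treatment does not arrest them uniformly. In the glucose-treated mutant alone, about two-fifths of mitotic cells retain spindles. Tyrosine approximately halves that fraction while apparently sparing breakage. Pyridoxal phosphate is unsuitable as an arrest aid because it suppresses the damage and would shrink the interaction.

Dissolve tyrosine in warm 0.7% NaCl, cool, and add fetal bovine serum, giving final concentrations of 1.7 mM and 10%. Incubate every group in 2 mL of this medium, with glucose as assigned, for four hours at 25°C. Add colchicine to 10 µM for the last 90 minutes, then treat hypotonically and fix.

Score about 800 metaphases from at least eight brains per group, expressing each brain as aberrations per 100 metaphases. The interaction is the mean glucose-induced increase in mutants minus that in wild type.

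Because the evidence is narrow, verify arrest by tubulin immunostaining and confirm that glucose-treated mutants show similar breakage when tyrosine is omitted.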